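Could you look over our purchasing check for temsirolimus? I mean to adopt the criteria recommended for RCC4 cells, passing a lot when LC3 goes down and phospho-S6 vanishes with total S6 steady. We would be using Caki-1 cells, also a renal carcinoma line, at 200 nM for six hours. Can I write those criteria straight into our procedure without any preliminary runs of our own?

No, measure the direction first. Active temsirolimus lowers LC3 in RCC4 at 40 µM and 9 hours, but you are changing the line, dropping to nanomolar drug and sampling earlier. Your LC3 might rise, and knowing your basal autophagy won't settle it.

Test a dependable lot against vehicle in Caki-1 at 200 nM for six hours, at least three times, omitting chloroquine. Keep your S6 requirement, judged in those same samples. Then write in whichever LC3 change that lot reproducibly gives, with limits taken from your runs.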